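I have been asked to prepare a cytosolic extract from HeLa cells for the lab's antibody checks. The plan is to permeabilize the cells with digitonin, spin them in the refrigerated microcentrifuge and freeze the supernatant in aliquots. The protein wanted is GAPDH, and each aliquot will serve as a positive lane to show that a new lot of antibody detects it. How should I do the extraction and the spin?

The main thing is to get the GAPDH out of the cells, so I will resuspend 2×10^6 cells thoroughly in 100 µl of buffer with 0.01% digitonin and leave them on ice for 10 minutes. Then I will spin at 16,000×g for 10 minutes at 4°C and lift off the supernatant without touching the pellet.

Is that spin enough? Small membranes can stay in such a supernatant with their cargo inside, even when the ER markers PDI and BiP appear only in the pellet. That would matter if I were claiming that a protein had crossed a membrane into the cytosol. I would then clear the extract at 100,000×g for 30 minutes at 4°C and blot for ERGIC-53 too.

But GAPDH is a known soluble protein, and all I need from it is a band. Stray membranes cannot change the answer to whether an antibody detects it. I will spin once, confirm the band with our current antibody, and freeze the aliquots.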